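A timing score near zero seems to say that a neuron ignores rhythmic stimulation. During cerebellar stimulation, however, many thalamic neurons fire at two precise, opposite points in each cycle. The standard score averages these as arrows pointing in opposite directions, and they cancel.

An unchanged protein blot can deceive too. The kinase Akt binds a tiny share of the complexes formed by the proteins TSC1 and TSC2. A large change in that share vanishes when all the complexes are collected, but appears when Akt is used as bait. Whether by cancellation or dilution, a summary of unlike parts can conceal a strong response.

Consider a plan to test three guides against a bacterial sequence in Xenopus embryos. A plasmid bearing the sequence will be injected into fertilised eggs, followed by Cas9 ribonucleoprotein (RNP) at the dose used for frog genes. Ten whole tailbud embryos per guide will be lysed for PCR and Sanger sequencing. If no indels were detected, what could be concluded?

The lysate combines copies from different compartments, so a change restricted to one could be lost in the total. Nuclear plasmid resembles the Akt-bound minority, and cytoplasmic plasmid the unaffected bulk. In zebrafish, cytoplasmic copies probably stay unedited, and total DNA can hide indels. Frogs may behave likewise, so a negative result would not establish that the guides had failed.

The neurons can be rescued by reanalysis, but a sequence trace holds no record of where each molecule lay. Separation must precede extraction. Adapt the zebrafish procedure by isolating nuclei through cold 1 M sucrose, with two 8-minute spins at 5,000 × g, and trying twice the genomic RNP dose. Because this is untested in frogs, include a plasmid carrying the target of a proven guide. If dilution is occurring, its editing should be higher in nuclear DNA than in whole lysate.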